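To make certain vaccines, researchers have bacteria fasten foreign sugar chains onto a carrier protein. Laboratory E. coli looks ideal, having lost the ability to make its own long surface sugar. Yet the remnants of that pathway can leave most of the carrier undecorated, perhaps by competing for raw materials.

Fly geneticists meet a related nuisance when asking whether a mother's mutation harms her embryos. The inbred stock used for comparison may hatch poorly for reasons of its own, making a damaging mutation look innocent. In both trades, a familiar stock is presumed neutral in a respect for which it was never selected.

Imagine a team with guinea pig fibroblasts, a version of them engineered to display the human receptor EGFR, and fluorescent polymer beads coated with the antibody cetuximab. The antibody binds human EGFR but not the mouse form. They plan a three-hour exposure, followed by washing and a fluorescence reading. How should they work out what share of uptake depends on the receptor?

The tempting yardstick is the unmodified cell, another stock presumed neutral. But inherited machinery keeps working whether or not anyone remembers it. Like the bacterium, these cells may have a native counterpart of what was added, and like the flies, they would then shrink the contrast. Subtracting their signal would give targeting too little credit.

For guinea pigs this is a suspicion, but missing the mouse receptor doesn't mean missing every rodent's. One hamster line stains with an antibody against human EGFR and shows faint delivery that cetuximab blocks, probably through the hamster's receptor.

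The team should therefore occupy the receptor with excess free cetuximab, starting an hour before adding beads and continuing throughout. The drop from unblocked to blocked uptake, within the same cells, is the receptor's contribution. They should block the unmodified cells too before describing their uptake as nonspecific.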